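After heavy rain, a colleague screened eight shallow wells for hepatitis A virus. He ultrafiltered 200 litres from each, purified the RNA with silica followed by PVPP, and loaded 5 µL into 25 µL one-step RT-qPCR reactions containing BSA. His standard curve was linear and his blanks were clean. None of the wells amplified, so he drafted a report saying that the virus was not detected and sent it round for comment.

The standards show only that the assay works in clean solution. Humic compounds concentrated from groundwater can pass both columns and block detection, and BSA alone may do almost nothing about them.

He should repeat the plate with T4 gene 32 protein at 25 ng/µL plus non-acetylated BSA at 400 ng/µL, as final concentrations in samples and standards. The added protein seems to support reverse transcription, and where inhibition is strong it can improve the signal by tens of times or more.

That gain rests on little evidence and not every laboratory sees it. To check, he should spike hepatitis A RNA into his most inhibitory extracts and into water, then run neither protein, each alone, and both in triplicate on one plate. The best mix has the fewest failures and the smallest extract-minus-water Ct difference.

Every well still needs its own spiked reaction. A difference beyond roughly two cycles calls for dilution or more cleanup and a retest. Negatives that stay inhibited must be reported as inconclusive.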